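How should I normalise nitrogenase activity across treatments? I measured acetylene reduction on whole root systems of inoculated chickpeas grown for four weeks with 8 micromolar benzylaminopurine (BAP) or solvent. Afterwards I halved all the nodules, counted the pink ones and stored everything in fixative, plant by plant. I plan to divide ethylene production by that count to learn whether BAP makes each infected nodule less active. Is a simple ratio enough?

A ratio works once the denominator is right. Chickpea given BAP can develop pseudonodules with pink interiors and peripheral vascular strands despite containing no rhizobia. If those made up half your pink count, activity per infected nodule would appear half its real value.

Go back to the stored material. Section a random sample from each plant, drawn from all colours, through the centre. Sections of 100 micrometres in 3% agarose are suitable. Stain with 0.05% toluidine blue at pH 4.4. An infected nodule has large central cells with deep purple contents. An uninfected structure shows only smaller, unstained interiors over several sections, even if the walls take up dye. Set decayed ones aside as unscorable.

Then calculate, separately for every plant:

Activity per infected nodule = ethylene production rate / (total structures × infected fraction of that plant's sample).

Do not apply a blanket correction, because pink pseudonodules are only sparsely documented and their share on inoculated roots is unknown. Check your scoring against your solvent-treated nodules and uninoculated BAP plants grown to the same age.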